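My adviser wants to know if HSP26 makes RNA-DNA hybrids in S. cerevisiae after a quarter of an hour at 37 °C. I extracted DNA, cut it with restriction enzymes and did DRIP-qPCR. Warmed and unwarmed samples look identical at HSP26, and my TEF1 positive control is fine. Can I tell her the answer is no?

DRIP numbers come from whichever hybrids remain after extraction and digestion. Those at a just-activated gene may not last that long, however well TEF1 holds up, so you can't say no yet. Try R-ChIP: express FLAG-tagged RNase H1, fix with 1% formaldehyde for 10 minutes while the culture is still at 37 °C, and perform anti-FLAG ChIP-qPCR. Hybrids are supported if HSP26 exceeds your unwarmed, warmed empty-vector and intergenic controls. Evidence across genes is thin, so show her the two assays together.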